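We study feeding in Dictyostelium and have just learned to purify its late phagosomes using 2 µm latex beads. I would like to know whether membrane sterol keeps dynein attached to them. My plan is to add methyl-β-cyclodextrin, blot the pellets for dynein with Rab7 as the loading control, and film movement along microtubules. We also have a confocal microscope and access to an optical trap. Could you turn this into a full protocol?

The most important change is to load by phagosome number and treat Rab7 as something you measure. In late macrophage phagosomes, brief cholesterol extraction can remove about half the Rab7 and flotillin while dynein remains bound and becomes less clustered. Your ratio would then read 1/0.5 = 2, while your movies would suggest motor loss. Both readings would be wrong. Results are not uniform among labs, and amoebae have different sterols, so establish retention in your own material.

1. Treat aliquots with 0, 10, 20 and 30 mM cyclodextrin for 15 minutes at 22°C, then wash. Check sterol removal with filipin.

2. Match the washed samples by optical density at 600 nm, using a standard curve made from your beads. Blot within the linear range and report dynein and Rab7 individually as fractions of the untreated signal. Accept a reference protein only if its amount per bead holds steady.

3. Immunostain for dynein and, with sample identities hidden, trace confocal intensity around at least 20 phagosomes per condition. Each trace's mean measures amount and should track the blot. Its standard deviation measures patchiness. A lower deviation at the same mean suggests dispersal, though diffraction hides fine detail.

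4. Score the fraction moving and their velocity. In the trap, measure time above half-maximal load, comparing events with matched stall forces. Poor teamwork predicts fewer movers and shorter stalls, with normal speed in those still moving.

5. Expose dynein-coated beads to the same doses to rule out direct inhibition of the motor.

6. If Rab7 loss and dispersal both occur, either could explain poor transport. Try purified lipophosphoglycan to disperse the clusters, confirm that sterol, Rab7 and dynein all remain, and repeat the motility assay.

Conclude that sterol helps hold dynein on only if dynein per phagosome declines.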